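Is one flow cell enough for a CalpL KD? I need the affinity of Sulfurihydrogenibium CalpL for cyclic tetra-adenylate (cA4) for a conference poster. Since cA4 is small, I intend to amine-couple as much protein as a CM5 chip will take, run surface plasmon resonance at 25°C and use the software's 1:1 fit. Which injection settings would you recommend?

Change the loading before worrying about injections, because a packed surface makes this interaction look about 50-fold weaker. CalpL molecules coupled close together assemble into an active nuclease and cut the bound cA4. Your software will interpret the loss of products as dissociation and return an inflated KD.

Make six surfaces instead. Activate each with NHS/EDC, couple CalpL at 1000, 500, 250, 125, 62.5 or 31.25 nM in pH 5 acetate, and block for 7 min with 1 M ethanolamine, pH 8. Also get the non-cleavable analogue 2′F-cA4, and confirm by HPLC that it resists the enzyme.

For both ligands, use single-cycle kinetics at 30 μl/min, with eight concentrations rising threefold to 189 nM, 120 s association and 600 s dissociation. Double-reference, fit 1:1 and graph KD against the amount immobilised.

The analogue's KD will hold steady while the cA4 value drops to meet it. Accept the smaller responses, keep lowering the density until the cA4 KD levels out, and put that value on your poster next to the analogue's.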